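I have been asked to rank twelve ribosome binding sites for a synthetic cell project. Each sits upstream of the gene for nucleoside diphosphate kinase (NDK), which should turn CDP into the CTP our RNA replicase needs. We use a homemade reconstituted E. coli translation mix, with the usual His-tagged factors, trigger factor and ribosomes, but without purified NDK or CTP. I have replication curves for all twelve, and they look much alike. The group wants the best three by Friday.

I can't rank these yet, because host NDK carried in with other components could be driving every curve. Trigger factor is my first suspect. It can retain high NDK activity through stringent repurification, and translation doesn't need it, so I'll leave it out. I'll put the remaining tagged proteins through two stringent affinity columns and wash the ribosomes twice with 0.33 M KCl and 1% Triton X-100. I expect to lose some translation yield. Once replication clearly depends on adding NDK mRNA, I'll repeat the twelve curves and choose.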